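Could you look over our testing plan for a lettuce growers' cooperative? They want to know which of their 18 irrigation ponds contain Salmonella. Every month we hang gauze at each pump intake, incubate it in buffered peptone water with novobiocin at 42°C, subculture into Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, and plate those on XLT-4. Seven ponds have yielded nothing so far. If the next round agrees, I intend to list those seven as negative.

Each of your positives comes from cells that grew in peptone water and then survived a selective broth. Pond Salmonella can manage the first stage yet fail in both RV and TT, so those seven ponds need a test that bypasses the broths.

1. Working at BSL-2, shake each gauze in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours.
2. Make your usual transfers. That same day, streak the peptone culture straight onto XLT-4. This is the essential addition.
3. Incubate all plates at 37°C and read them at 24 and 48 hours.
4. Purify up to three suspect colonies and confirm them by agglutination or PCR.
5. Report a positive if any route gives a confirmed isolate. Write "not detected" only when all three are negative.

Broth recovery can stay poor for months, so another blank round with the old procedure would offer little reassurance. The evidence is limited and comes from creeks, so tally how many of your pond positives appear only on the direct plate.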